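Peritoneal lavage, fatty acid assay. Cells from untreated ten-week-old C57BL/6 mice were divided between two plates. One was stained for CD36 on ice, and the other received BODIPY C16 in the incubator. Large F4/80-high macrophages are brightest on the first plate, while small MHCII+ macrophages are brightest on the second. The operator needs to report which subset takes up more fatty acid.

Diagnosis: This pattern is expected, so report the BODIPY ranking. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, possibly from an internal pool. Repeating the cold stain will only reproduce its misleading order, and size is no better a guide.

Checks:

1. Add CD206 to resolve live MHCII+CD206+ cells, and compare them with residents from the same mouse.

2. Confirm that uptake ran for 20 minutes, followed by two cold BSA washes, staining and immediate acquisition.

3. Stain CD36 on chilled and 20-minute-warmed aliquots. Calculate (warm minus background)/(cold minus background) separately for each gate, because residents swamp pooled values. A ratio exceeding one suggests that chilled cells understate receptor availability.

4. Seek independent agreement. The small cells should show more CPT1A after fixation and permeabilization, higher Cd36 and Pparg transcripts, and stronger TMRM with similar MitoTracker Deep Red.

Limits: Recheck the direction in inflamed mice. Calling the uptake CD36-mediated requires blockade or deletion, and oxidation needs its own assay.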